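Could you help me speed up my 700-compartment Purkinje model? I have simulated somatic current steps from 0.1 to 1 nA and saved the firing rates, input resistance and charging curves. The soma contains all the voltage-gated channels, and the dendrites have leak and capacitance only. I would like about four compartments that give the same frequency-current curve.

Use the standard collapse. The shortening it causes can erase a firing mode when soma and dendrites each generate spikes and need electrical separation. Your dendrites have only leak and capacitance, so there is no second generator and no reason to add a long coupling compartment.

Leave the soma alone and combine the branches into three cylinders of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Multiply dendritic leak and capacitance by the original dendritic area divided by the reduced area. Then confirm input resistance, charging curves and firing rates against your saved runs.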